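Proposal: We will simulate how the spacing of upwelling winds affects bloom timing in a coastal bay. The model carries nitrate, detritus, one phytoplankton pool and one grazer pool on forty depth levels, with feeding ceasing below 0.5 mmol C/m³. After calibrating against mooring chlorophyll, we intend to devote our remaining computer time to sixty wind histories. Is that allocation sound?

Review: A single feeding cutoff made me pause, because uniform protection can hand a community to its strongest competitor. In size-structured models, giving all grazers one refuge can leave tiny cells dominant and diatoms scarcest, probably by sheltering the best nutrient scavengers. There I would want thresholds rising with grazer volume before any ensemble began.

That distortion, however, requires competing kinds of prey. This model has one phytoplankton pool, so there is no ranking to overturn, and one grazer, so there are no sizes to scale across. I support the allocation. Keep the cutoff, calibrate against the mooring, and run all sixty wind histories.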